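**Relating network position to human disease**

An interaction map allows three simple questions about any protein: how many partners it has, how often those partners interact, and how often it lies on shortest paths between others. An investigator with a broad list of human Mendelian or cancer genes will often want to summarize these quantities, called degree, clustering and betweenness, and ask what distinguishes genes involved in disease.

The answer depends on the reference group. Disease lists overrepresent some biological processes and underrepresent others, and certain processes occupy distinctive network positions. Part of any comparison with random genes therefore concerns function. With function-matched controls, most differences narrow and a direction can reverse, yet many differences remain significant.

Because genes carry several annotations, matching is best done by iterative swapping. Use broad Gene Ontology process terms, omit electronic and interaction-derived evidence, and restrict the analysis to annotated genes. Begin with a non-disease set of the same size as the disease list and calculate

E = Σ (control count − disease count)²,

summed over terms. Propose replacing one member with a random non-disease gene, and accept if E falls. Finish at zero or after 100,000 proposals.

Prepare 1,000 matched sets, examining their fit and overlap, and 1,000 random sets. At each measure's 25th, 50th and 75th percentiles, the empirical p-value is the fraction of control sets at least as extreme as the disease list. Present both comparisons, and draw conclusions about disease from the matched one.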